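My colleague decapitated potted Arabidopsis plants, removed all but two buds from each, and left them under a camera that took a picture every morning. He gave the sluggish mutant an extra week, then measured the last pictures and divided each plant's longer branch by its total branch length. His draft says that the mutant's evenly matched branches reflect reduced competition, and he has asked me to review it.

The last picture cannot support that claim. A dominant branch may stop and let its suppressed neighbor catch up, pulling your ratio from nearly 1 toward 0.5. The extra week leaves more time for this. Measure the earlier pictures and graph upper against lower branch length for each plant, linking consecutive mornings. Count paths that follow the diagonal and paths that hug an axis before swinging toward it. Claim reduced competition only if the mutant's branches grew simultaneously. Catch-up is known from explants, and your pictures will show whether it occurs in pots.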